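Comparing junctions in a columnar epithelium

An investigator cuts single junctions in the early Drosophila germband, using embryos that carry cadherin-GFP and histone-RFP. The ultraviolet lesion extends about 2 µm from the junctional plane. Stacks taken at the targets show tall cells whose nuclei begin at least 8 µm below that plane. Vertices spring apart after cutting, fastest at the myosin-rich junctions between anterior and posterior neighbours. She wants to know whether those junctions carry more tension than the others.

Movement after a laser cut reflects everything the pulse damaged, which can include structures beneath the junction. In thin, overlapping epithelia such as the amnioserosa, nuclei often lie directly under junctions, and hitting them is associated with outward movement that can be mistaken for tension. There, one must aim away from labelled nuclei and rule out hits before interpreting outward cases.

Here the lesion reaches about 2 µm and the nuclei begin at 8 µm or deeper. They are well below the damage, so the recoil can be read as tension and analysed in the ordinary way.

1. Classify each junction by its orientation before the cut. Compare embryos of the same stage, recorded with the same laser settings and frame interval.
2. Confirm that the target was severed. Apply the same exclusion rules to both classes for failed cuts and large wounds.
3. Track the two vertices at the ends of the junction. Calculate their separation L(t) and subtract the separation before cutting, L(0).
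4. Estimate initial recoil speed from the slope of the earliest, nearly linear part of that curve. With a short frame interval Δt, this is approximately [L(Δt) − L(0)]/Δt. Avoid later frames, when wound responses contribute.
5. Measure uncut junctions over the same interval to confirm that background movement is small.
6. Compare the two classes with embryos as the independent replicates, and report the difference in speed with its confidence interval.

Initial recoil speed scales with the tension released divided by the local drag. It therefore gives relative tension, provided that drag is similar for the two classes. If the faster recoil holds across embryos, the investigator can conclude on that assumption that the myosin-rich junctions carry more tension. Her existing recordings are sufficient for the comparison.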